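How can a protein carry a lipid anchor and still fail the test for one? Anchored proteins normally move from water into a detergent layer. When they aggregate, some stay in the water, probably because the lipid is tucked inside the clump, and unfolding them first restores the transfer. Any test that needs contact with a feature can confuse concealment with absence.

Exercise

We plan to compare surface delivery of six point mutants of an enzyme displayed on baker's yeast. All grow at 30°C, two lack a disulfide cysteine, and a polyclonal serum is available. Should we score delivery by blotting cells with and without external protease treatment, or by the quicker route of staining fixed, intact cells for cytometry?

Solution

Cytometry would ask the serum to recognise proteins whose shapes we may have changed. Sites folded out of reach give no signal, however much protein is there. The enzyme's epitopes correspond to the buried lipid, so a delivered mutant could be scored as retained.

In a bacterial autotransporter, one substitution can erase polyclonal surface staining while export, function and Western detection persist, apparently through altered conformation. In yeast this is only a suspicion, but it favours the protease test. As with the anchor, unfolding exposes the target, although here location must be tested first.

Digest unfixed cells under conditions that remove wild-type surface enzyme and spare a protease-sensitive internal control. Stop digestion, denature and blot beside untreated cells. Band loss supports delivery. Before calling a resistant mutant retained, confirm that it is digested after permeabilization.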